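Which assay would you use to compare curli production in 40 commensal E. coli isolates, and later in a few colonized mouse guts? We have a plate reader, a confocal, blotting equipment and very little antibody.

I'd screen all 40 on Congo red agar and save the antibody for confirmation and the mice. Spot 5 µL of overnight culture onto YESCA agar with 50 µg/mL Congo red and 10 µg/mL Coomassie blue. Grow triplicates for 48 to 72 hours at both 26°C and 37°C, since many isolates make curli only when cool. Include a known producer and its csgA deletion.

Cellulose also binds Congo red, so run calcofluor plates alongside to flag it. For numbers, resuspend colonies from dye-free plates and read fluorescence with about 20 µM thioflavin T (excitation 440 nm, emission 485 nm), normalized to OD600. Treat this as a ranking, since it isn't fully specific either.

Confirm six to eight representative isolates by CsgA Western. Treat the cell pellets once with 90% formic acid and dry them first, or polymerized CsgA won't enter the gel. For these cultures, probing just a strip around 15 kDa in a sealed pouch saves antibody.

In the gut, dyes bind food and host material, so I'd use csgA RT-qPCR on snap-frozen cecal and colonic contents, normalized to an E. coli-specific reference transcript. Check that the primers match your isolates. To show the protein and its location, immunostain a few sections for the confocal, which takes only about 50 µL of diluted antibody each. Mice colonized with a csgA deletion make the best negative control.

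If you also blot gut tissue, give the SDS-insoluble pellet three rounds of 90% formic acid, freezing and lyophilization. Salmonella curli in tissue can resist one round and look falsely negative, and E. coli curli may too. Transfer and probe whole lanes, including the wells, since signal confined there suggests more rounds are needed.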